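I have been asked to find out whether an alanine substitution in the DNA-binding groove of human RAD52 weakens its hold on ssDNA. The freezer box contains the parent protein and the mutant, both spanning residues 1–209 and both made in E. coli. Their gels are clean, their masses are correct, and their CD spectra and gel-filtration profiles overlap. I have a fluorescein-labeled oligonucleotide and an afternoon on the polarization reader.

Could these stocks differ in something besides the side chain? Full-length RAD52 can purify as a blend of open and closed rings, indistinguishable by gel, mass or CD. The closed ones bind around tenfold more weakly and are not stimulated by RPA, and trimming the C terminus can make them more abundant. That picture is not consistent across labs, so with longer constructs I would check by cation exchange and electron microscopy, then compare like forms.

But both of my proteins end at residue 209. They are the isolated N-terminal domain, which gives only closed rings. I already have matching forms, and there is no open population to separate. The ordinary comparison is right.

I will measure both protein concentrations, prepare parallel dilutions in the same buffer and keep the probe as far below Kd as the signal allows. After equilibration I will read replicate titrations and fit them, allowing for depletion if necessary. A reproducible rise in Kd will mean that the substitution weakens ssDNA binding by this domain, and I will report it that way.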